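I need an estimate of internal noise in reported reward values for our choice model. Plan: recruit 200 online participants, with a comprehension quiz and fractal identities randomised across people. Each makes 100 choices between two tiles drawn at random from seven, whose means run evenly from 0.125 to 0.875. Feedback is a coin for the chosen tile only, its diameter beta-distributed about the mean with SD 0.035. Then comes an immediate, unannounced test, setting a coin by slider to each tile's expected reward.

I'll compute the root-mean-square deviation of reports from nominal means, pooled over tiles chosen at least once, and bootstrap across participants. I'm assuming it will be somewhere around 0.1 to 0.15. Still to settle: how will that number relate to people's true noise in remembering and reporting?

Your number starts with the nominal mean, but people only see coins drawn around it, so some error enters before memory does. Each tile is offered about 29 times, and poor tiles may be chosen only a few times. Even after a single coin, though, the added variance is just 0.035², or about 0.0012, against your total of 0.010 to 0.0225. Removing that worst case turns 0.10 into 0.094 and 0.15 into 0.146. With several coins per tile, the correction is roughly 1%.

Next, tiles never chosen drop out. This could hide some poorly known values, but early exploration and pairings between poor tiles should make such omissions uncommon.

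The remaining values pass through memory and the slider, picking up scatter, occasional mix-ups and any pull towards the middle. These all belong to remembering and reporting error, although you would need to separate consistent bias if your model's parameter means strictly zero-mean noise.

Your figure should therefore be a good estimate of overall error in remembering and reporting, with coin variability inflating it by probably 1 to 2%, and about 6% at worst. You can go ahead as planned. Scoring against each person's experienced mean would remove that small excess.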